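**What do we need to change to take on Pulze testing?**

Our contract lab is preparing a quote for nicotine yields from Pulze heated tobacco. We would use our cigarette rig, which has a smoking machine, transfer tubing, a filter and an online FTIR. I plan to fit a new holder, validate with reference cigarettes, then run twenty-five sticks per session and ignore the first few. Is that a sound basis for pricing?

Cigarettes won't reveal the problem seen with IQOS: nicotine keeps pace with the volatile gases initially, then trails further with every stick. Pulze may or may not share it, and you needn't identify the mechanism to find out.

From clean tubing and a fresh filter, follow nicotine's lag and full integrated yield over ten or more Pulze sticks, discarding none. Clean, swap the filter and check recovery with another. If the results are steady, quote for long sessions using every stick. If they drift, pilot clean-start runs of three or four, and price those if direct pad collection supports their yields.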